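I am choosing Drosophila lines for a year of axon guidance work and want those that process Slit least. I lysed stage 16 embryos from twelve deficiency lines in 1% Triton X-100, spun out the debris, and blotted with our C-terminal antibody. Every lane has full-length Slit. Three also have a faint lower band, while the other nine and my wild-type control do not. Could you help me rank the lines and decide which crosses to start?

Hold the crosses, because an absent C-terminal band cannot rank cleavage: your extraction may have missed the fragment. For unknown reasons, some labs see it clearly near 80 kDa without collagenase, while elsewhere it rarely shows until digestion reveals it near 40 kDa. Check which applies to your wild type. Inspect both positions and probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage. Next, blot dissociation medium and hot-SDS pellet extracts, and test matrix retention by treating dissociated cells with and without collagenase. Rank lines only once fragment and precursor are recovered and detected comparably.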